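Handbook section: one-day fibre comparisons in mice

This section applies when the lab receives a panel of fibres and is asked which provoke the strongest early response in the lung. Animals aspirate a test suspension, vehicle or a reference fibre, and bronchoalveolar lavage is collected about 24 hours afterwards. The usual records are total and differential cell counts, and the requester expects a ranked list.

1. Reserve identically dosed mice for unlavaged histology at the same time point. Long mineral fibres can give misleadingly low counts, perhaps because congested regions release few cells.
2. Score coded sections from every lobe for infiltrates, early granulomas and thickening, because injury is patchy.
3. Rank where scores and counts agree, since counts alone can invert the order.
4. Mark severe lesions with modest counts as unresolved, because "mild" requires both to be low.
5. Report both without correction. The bias is poorly characterised, so each panel needs its own check.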